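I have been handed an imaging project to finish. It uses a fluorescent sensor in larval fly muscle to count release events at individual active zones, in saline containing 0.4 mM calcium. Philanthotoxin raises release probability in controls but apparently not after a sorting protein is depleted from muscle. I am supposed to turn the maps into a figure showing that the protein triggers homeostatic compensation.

Every movie was taken at 0.4 mM, far below physiological calcium. Counting events optically doesn't change the fact that compensation can be triggered yet stay unexpressed there, even with a muscle-only manipulation. I need both genotypes, with and without toxin, at 1.5 mM and unchanged magnesium, using voltage clamp if flashes overlap. If compensation returns, I'll treat at 0.3 mM and measure immediately after raising calcium to 1.5 mM. A full response would argue that the trigger works. Until then, my legend can only say that compensation was absent at 0.4 mM.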